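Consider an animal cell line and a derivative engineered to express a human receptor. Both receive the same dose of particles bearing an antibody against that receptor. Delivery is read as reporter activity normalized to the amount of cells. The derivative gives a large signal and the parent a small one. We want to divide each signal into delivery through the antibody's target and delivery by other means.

Begin with what generates a reading. After subtracting each line's vehicle blank, up to three contributions remain: human receptor delivery H, delivery O through the host's own version of the receptor, and nonspecific uptake N. Treating these as approximately additive, the unblocked engineered and parental signals are:

Ue = H + Oe + Ne

Up = Op + Np

Using Up as nonspecific background requires Op to be zero, which lacking the human gene does not ensure. Cetuximab, for example, misses mouse EGFR yet probably recognizes hamster EGFR. Even if O and N match between lines, Ue − Up yields only H, the gain from engineering.

To isolate N, we must close both receptor routes. Free antibody against the same epitope does this, so give each line vehicle, particles, and particles plus competitor. Add competitor an hour beforehand, retain it throughout, and titrate to maximal inhibition. For cetuximab, start around 80 µg/mL. The blank-subtracted blocked signals are then:

Be ≈ Ne

Bp ≈ Np

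It follows that U − B estimates receptor-dependent delivery within either line, and (U − B)/U is the dependent fraction. The engineered background is Be. Crucially, Up − Bp estimates Op, the term that parental subtraction takes for background.

When Up is about a hundredth of Ue, the choice of background hardly affects the corrected engineered signal. But if Op dominates Up, the nonspecific estimate is many times too high, and selectivity correspondingly too low.

Finally, test the assumptions. Isotype antibody should leave U unchanged, and irrelevant-antibody particles should approach B. Stain the parent with the targeting antibody, and use knockdown or knockout to confirm O. The hamster evidence covers one lineage and one type of agent without genetic proof, so check every antibody and host pairing. If Up ≈ Bp ≈ Be, the parent is an acceptable background after all.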